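Dear student,

An immature natural killer cell lacks the surface markers by which mouse T-cell purification kits remove its mature relatives. It therefore stays among the T cells. Spleens lacking CD47 hold more such cells, so identical purifications give different mixtures from different mice.

Fly researchers meet something similar when they kill neurons with a death gene. Removal looks almost complete in adults, yet much material lingers during development, possibly still guiding neighbouring cells. In both cases, a method's reach changes with circumstances while the experimenter assumes it is complete.

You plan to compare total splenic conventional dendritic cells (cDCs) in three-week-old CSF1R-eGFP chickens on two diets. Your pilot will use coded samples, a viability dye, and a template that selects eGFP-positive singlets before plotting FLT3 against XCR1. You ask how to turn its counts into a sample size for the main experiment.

Those counts also depend on one tool catching everything, so variation in its reach will pass for biology. Your reporter stands where the kit and the death gene stood, though the cells it misses vanish from view. Totals will be low, and if labelling varies between birds, you will plan around the wrong variance. More replicates won't remove the bias.

Expect about a fifth of these cDCs to be eGFP-negative or low, with just as much surface CSF1R as the others. The reason is unknown. Change the template to take FLT3-high XCR1-positive cells from all live singlets. For each bird, divide those events by live singlet events and multiply by viable cells recovered. Calculate your sample size from these totals, and keep eGFP as a description added afterwards.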